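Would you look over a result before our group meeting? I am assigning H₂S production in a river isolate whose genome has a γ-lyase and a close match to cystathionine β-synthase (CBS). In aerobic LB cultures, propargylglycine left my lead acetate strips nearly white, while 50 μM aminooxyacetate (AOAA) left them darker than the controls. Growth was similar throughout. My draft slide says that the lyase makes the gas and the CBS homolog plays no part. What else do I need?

That slide would dismiss an enzyme that may be holding your H₂S down. Darker strips are what I would expect if the CBS match is really CysK. This cysteine synthase captures sulfide using O-acetylserine and depends on pyridoxal phosphate, which AOAA attacks. Block it while the lyase runs, and more gas escapes. Growing in LB does not rule this out.

Check the annotated reaction, then repeat with a range of AOAA doses around 50 μM. Keep the untreated strips well short of black, and quantify sulfide per cell density with methylene blue. The rise may fade at high doses as the lyase also becomes inhibited.

Next, compare the parent, a deletion of the homolog and a complemented strain, each with and without AOAA. If this is the sink, deletion will raise H₂S, complementation will reverse it, and the drug will add little in the mutant.

For now, write "AOAA increases net H₂S, possibly by blocking consumption." The precedent is limited to Shewanella oneidensis, and even there CysK inhibition is an inference from genetics.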